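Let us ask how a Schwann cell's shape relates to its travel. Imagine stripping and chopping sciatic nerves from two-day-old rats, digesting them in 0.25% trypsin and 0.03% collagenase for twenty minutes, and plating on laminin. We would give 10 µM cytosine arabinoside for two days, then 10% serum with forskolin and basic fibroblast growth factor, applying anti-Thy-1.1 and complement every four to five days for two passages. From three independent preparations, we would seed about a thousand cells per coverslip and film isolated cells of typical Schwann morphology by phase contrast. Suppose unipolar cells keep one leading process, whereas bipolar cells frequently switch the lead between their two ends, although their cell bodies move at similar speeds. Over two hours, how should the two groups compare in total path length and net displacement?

We should expect similar total path lengths, but greater net displacement for the unipolar cells.

Path length adds up every movement of the cell body, whatever its direction, so cells moving at similar speeds for two hours cover similar distances. Net displacement measures only the straight line from start to finish. A unipolar cell that keeps one leading process adds each step to the last in roughly the same direction. A bipolar cell that hands the lead to its opposite end retraces its route, cancelling part of its progress.

For illustration, let us give both a speed of 0.5 µm per minute. Each travels 60 µm. A nearly straight unipolar cell might finish 50–60 µm from its origin, whereas a bipolar cell spending a total of seventy minutes going one way and fifty going the other finishes only 10 µm away.

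Before assigning this difference to Schwann cells, we might ask whether one group could really be surviving fibroblasts. They would have to persist in large numbers in all three preparations and also pass for Schwann cells under the microscope. Cytosine arabinoside preferentially kills the rapidly dividing fibroblasts, and repeated anti-Thy-1.1 with complement removes most survivors, typically leaving a few percent at most. Those remaining tend to be broad and flat, unlike the slender, phase-bright cells we select. An occasional mistaken cell could not account for a whole group's behaviour.

We can therefore summarise each track by dividing net displacement by path length. This ratio should be near one for persistent unipolar cells and considerably lower for bipolar cells, falling as reversals become more frequent. The unipolar cells get farther because they hold their direction longer.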